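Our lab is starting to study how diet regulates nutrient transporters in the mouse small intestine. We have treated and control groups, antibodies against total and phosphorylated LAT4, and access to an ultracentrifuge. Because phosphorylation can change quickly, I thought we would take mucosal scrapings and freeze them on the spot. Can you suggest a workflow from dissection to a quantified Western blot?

Your scraping step puts the whole cohort at risk. It probably ruptures cells among gut proteases, and can leave too little intact LAT4 to quantify. Cleaning the tissue and detaching villi is slower, yet phosphorylation changes remain detectable.

Use ice-cold, calcium- and magnesium-free PBS, adding protease and phosphatase inhibitors from collection through lysis. Open the gut, wipe it gently, and give 1–2 cm lengths three vigorous 10-second washes. After 30 minutes of slow rotation in 2 mM EDTA, replace the liquid with PBS and invert gently five times. Collect that fraction, then repeat with 15 hard inversions. Check both for villi, pellet them, and wash once.

Sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5. Remove debris (2,000 × g, 15 minutes) and collect membranes (100,000 × g, one hour). Load 15 µg after 20 minutes in reducing Laemmli buffer at room temperature, and report (phospho-LAT4/actin)/(total LAT4/actin).

The loss from scraping has not been quantified, so run a pilot and inspect it for fragments.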